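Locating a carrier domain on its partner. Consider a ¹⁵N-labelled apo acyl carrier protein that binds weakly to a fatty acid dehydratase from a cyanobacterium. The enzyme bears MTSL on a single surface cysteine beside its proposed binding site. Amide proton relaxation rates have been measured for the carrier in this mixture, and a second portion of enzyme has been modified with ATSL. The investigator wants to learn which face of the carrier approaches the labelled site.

The customary procedure subtracts rates measured with the acetylated analogue ATSL from those measured with MTSL. Its weakness is the assumption that both labels leave the protein sampling the same conformations. That can fail when the label is the cargo of a mobile phosphopantetheine arm. ATSL can then restrict the arm in two long-lived states, splitting the most useful peaks even though the mass indicates one species. Such samples should be referenced by reducing their own MTSL with ascorbate.

In this example the label is on the enzyme's surface, and the apo carrier has no arm to become trapped. The customary procedure is therefore appropriate.

Prepare the ATSL mixture with the same concentrations of both proteins, since the bound fraction affects relaxation. Keep the pH, temperature and relaxation delays identical too. As with any reference, compare its HSQC with that of the untagged mixture to confirm that peak number and positions are preserved. Fit each amide's decay and take Γ₂ = R₂(MTSL mixture) − R₂(ATSL mixture). A cluster of large values identifies the face that approaches the label.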